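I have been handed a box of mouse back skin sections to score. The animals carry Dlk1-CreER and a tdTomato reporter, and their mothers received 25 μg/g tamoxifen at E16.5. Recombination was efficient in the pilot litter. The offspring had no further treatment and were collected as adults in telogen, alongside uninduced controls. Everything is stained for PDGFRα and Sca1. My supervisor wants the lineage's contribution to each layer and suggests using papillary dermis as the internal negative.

Can I expect the opposite layer to be blank? That assumption fails when Lrig1-CreER is induced efficiently at E16.5. Although it is called an upper lineage driver, it then marks abundant dermal sheath cells, reticular fibroblasts and occasional Sca1+ cells in the fat, so the lower dermis cannot serve as its negative.

These mice carry Dlk1-CreER, though. Its E16.5 label should stay in the lower dermis of adult telogen skin, and nothing has been done to disturb that arrangement. The suggested internal negative is reasonable, and I will score the slides as usual.

For each mouse, I will outline the compartments and divide tdTomato-positive PDGFRα+ cells by all PDGFRα+ cells in each one. Mature adipocytes get their own tally. Sca1 is the right stain for confirming lower dermal identity, since Dlk1 protein is gone by adulthood, and the uninduced sections will show any leakiness. I expect label in the lower dermis and essentially none in the papillary layer. Substantial papillary signal would be a reason to recheck my boundaries and the genotype.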